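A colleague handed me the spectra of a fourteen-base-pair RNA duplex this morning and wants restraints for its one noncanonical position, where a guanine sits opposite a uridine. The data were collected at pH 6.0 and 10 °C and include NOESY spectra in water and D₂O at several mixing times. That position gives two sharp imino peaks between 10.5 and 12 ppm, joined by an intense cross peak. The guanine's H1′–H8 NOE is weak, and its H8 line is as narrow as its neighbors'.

Can I take that weak NOE at face value? I would hesitate if the guanine faced another guanine, since the two can trade syn and anti roles and broaden the syn cross peak until both look anti. This one faces uridine, so it has no equivalent partner to trade with, and its narrow H8 line agrees. I expect an ordinary G–U wobble, and the standard treatment applies without any modified strand.

First, I will verify the assignments by following the sequential aromatic-to-H1′ walk through the site on both strands.

Second, I will integrate cross peaks at short mixing times to limit spin diffusion. With cytosine H5–H6 as my reference, each distance follows from r = 2.45 Å × (reference intensity / observed intensity)^(1/6). An anti H1′–H8 distance of about 3.7 Å gives roughly a tenth of the reference intensity, so a weak peak is just what I should see. I will set generous bounds and restrain the glycosidic angle to anti.

Third, I will assign each imino, using its contacts to the adjacent pairs as a check. In a wobble, both iminos bond to carbonyls, which accounts for their upfield positions. They also sit close together, which accounts for the intense cross peak.

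Fourth, I will enter two hydrogen bonds, one from guanine N1–H to uridine O2 and the other from uridine N3–H to guanine O6. The flanking pairs get Watson–Crick restraints, with loose A-form torsions where the data support them.

Finally, I will calculate an ensemble and inspect the violations around the wobble. If any persist, I will recheck peak overlap and assignments before changing the bounds. My colleague will get one restraint set describing a single anti–anti pair.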